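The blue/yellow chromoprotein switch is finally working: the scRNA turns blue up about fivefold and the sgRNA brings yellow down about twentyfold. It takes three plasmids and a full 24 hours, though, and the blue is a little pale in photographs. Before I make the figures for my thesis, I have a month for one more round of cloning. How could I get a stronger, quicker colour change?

I'd spend the round on the blue gene, since twentyfold repression of yellow is already plenty. Build a small parallel set with three stronger ribosome binding sites, each driving your current blue and an alternative such as aeBlue, which matures faster than amilCP. A stronger site raises background too, so choose by eye from induced and uninduced pairs.

Your plain sgRNA may also be costing you blue by outcompeting the scRNA for dCas9. This doesn't happen in every setup, so first compare blue with and without the sgRNA cassette. If it is deeper without, give the yellow guide the same MS2 scaffold in this round. It should still repress when bound downstream of the promoter, but confirm that yellow stays off.

If the off state is already tinted, favour better activation over a stronger ribosome binding site. With a SoxS activator, try target sites about 70 to 90 bases upstream of the transcription start, shifting by a few bases because helical phase matters. I'd leave the three plasmids alone unless growth is poor, in which case put both guides on one.

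Speed is probably limited by blue maturation and by old yellow protein, which disappears only through dilution. Induce at inoculation from a 1:500 dilution, and shake well in a flask one tenth full, because the chromophores need oxygen. Overnight is a realistic goal.

Allow two weeks for cloning, one for comparison and one for replicates, and photograph the working strain now as insurance. Spin down equal amounts of cells, around 5 mL of dense culture, and shoot the pellets on white in diffuse light with fixed exposure and white balance. A night in the fridge often deepens the colour, though you should mention it in the legend. That alone may cure the paleness.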